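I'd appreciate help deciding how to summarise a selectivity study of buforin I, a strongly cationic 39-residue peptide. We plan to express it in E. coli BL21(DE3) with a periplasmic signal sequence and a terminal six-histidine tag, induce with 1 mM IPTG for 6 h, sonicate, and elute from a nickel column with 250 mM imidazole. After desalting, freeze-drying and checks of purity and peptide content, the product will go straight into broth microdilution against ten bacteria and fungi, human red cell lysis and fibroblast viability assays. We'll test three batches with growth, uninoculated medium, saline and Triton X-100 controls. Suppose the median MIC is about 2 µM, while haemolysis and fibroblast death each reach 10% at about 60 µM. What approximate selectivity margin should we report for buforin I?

We divide the concentration that harms mammalian cells by the concentration that inhibits microbes, so 60 µM over 2 µM gives 30. Both values come from the same material, with purity and peptide content checked.

Before naming that margin, we should consider whether six extra histidines could change the structure and hence the selectivity. They lengthen the peptide by about 15%, but buforin I is largely disordered in water and has no compact fold to disrupt. A flexible terminal tag is unlikely to stop its internal helical region from forming at a membrane. Histidines are also mostly uncharged at assay pH, adding roughly one charge or less to a peptide already near +12, and they add little hydrophobicity. A modest shift is possible, but we have little reason to expect much more than the twofold resolution of the dilution series. Imidazole carryover should be negligible after desalting and dilution to micromolar peptide concentrations.

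We should report a selectivity margin of about 30-fold, defined as the concentration causing 10% haemolysis or fibroblast death divided by the median MIC. We would identify the material as recombinant His-tagged buforin I and list the individual MICs, since the margin will vary between organisms.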